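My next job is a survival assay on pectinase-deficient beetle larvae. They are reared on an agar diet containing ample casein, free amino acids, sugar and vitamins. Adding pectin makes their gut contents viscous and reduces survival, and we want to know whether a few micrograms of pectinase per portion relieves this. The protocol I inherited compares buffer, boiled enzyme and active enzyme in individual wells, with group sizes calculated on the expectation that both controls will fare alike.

Could the boiled enzyme help by serving as food? That happens when animals cannot get at the protein in their diet, as with larvae that struggle to open leaf cells, because a tiny accessible dose then matters. Mine already have plenty of casein and free amino acids, with no cell walls in the way. A few more micrograms should make no nutritional difference, so I have no reason to plan for intermediate survival or add another protein group. I will confirm inactivation, keep the inherited group sizes, and compare active with boiled enzyme as written.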